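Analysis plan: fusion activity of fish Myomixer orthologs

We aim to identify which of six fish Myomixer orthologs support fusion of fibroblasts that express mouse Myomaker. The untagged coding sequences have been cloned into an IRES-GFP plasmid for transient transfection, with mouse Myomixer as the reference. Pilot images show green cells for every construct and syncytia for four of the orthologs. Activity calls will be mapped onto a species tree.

Scoring the pilot as it stands could place two false losses of function on the tree. Weak fusion can go undetected when IRES-GFP follows the gene, although the protein is unaltered and the cells fluoresce. Support for this effect is qualitative and its relevance to Myomixer is unknown, so we will check it directly.

**Primary data.** All calls will come from untagged orthologs, each the only coding sequence on its transcript, in a common backbone. The two negatives will be rebuilt first, before any epitope tagging.

**Controls.** Every run will include empty vector, mouse Myomixer and parallel GFP wells. Negatives will count only where the reference fuses cells.

**Measurement.** We will stain nuclei and F-actin at 18 and 48 hours, running the pilot plasmids alongside. We will record syncytium frequency and average two diameters per syncytium for at least 30 syncytia across four wells. Kruskal-Wallis and Dunn's tests will compare constructs.

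**Interpretation.** Orthologs that repeatedly work only without the cassette will be mapped as active, with detection noted as construct-dependent. Those failing both ways will be listed as undetected under these conditions, pending expression and surface-delivery checks.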